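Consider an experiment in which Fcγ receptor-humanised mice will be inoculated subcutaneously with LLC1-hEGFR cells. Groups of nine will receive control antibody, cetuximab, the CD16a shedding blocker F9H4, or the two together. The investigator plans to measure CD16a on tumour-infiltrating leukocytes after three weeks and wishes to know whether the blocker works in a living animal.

Systemic activity should be assessed on blood NK cells, stained alongside the tumour. In this model the two tissues disagree. The blocker prevents cetuximab-induced CD16a loss in blood, whereas the combination lowers CD16a on tumour NK cells and macrophages, for uncertain reasons, and nevertheless inhibits growth. Calculate the percentage of blood NK cells positive for CD16a, verify that cetuximab alone reduces it relative to control, and test whether the blocker prevents the reduction. Staining cannot prove that cleavage is blocked. Accept blood rescue as evidence of activity, even when tumour staining is low.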